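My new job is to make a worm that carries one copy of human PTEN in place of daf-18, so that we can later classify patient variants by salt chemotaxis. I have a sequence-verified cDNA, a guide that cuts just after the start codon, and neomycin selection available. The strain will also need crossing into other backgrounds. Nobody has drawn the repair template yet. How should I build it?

I'm moving a reading frame into unfamiliar surroundings, and my instinct is to disturb those surroundings as little as possible. But a faithful position doesn't ensure a faithful dose. Output also depends on how the new message is processed and translated, so the tidiest replacement can be functionally silent.

The tidy choice here would be daf-18 promoter, PTEN, daf-18 3′ UTR. That arrangement yields full-length mRNA and worms that avoid salt like nulls, perhaps through insufficient protein. It would persuade me, wrongly, that a single copy of the human gene can't stand in.

I couldn't deduce the fix, so I'll copy the entire layout known to rescue, whose parts haven't been tested separately. The native promoter will drive GFP::T2A, then in-frame PTEN with its stop codon, then the unc-54 3′ UTR. Behind that goes a loxP-flanked cassette with neomycin resistance and pharyngeal GFP. It stays in, which also helps with the crosses. The arms will be about 500 bp each, flanking the worm reading frame. I'll build a null with the same guide and arms, and confirm rescue against it and wild type before making any variants.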